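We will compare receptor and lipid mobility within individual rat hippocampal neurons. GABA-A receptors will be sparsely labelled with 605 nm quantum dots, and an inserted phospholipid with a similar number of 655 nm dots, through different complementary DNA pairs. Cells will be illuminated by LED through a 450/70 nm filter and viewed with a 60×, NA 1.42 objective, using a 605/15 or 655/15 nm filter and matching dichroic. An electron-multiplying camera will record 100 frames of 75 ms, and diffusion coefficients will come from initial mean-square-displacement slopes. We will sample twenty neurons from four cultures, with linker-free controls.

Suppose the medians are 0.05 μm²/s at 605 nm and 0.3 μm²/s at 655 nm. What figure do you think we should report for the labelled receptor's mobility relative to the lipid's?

Let's start with how far things move in one frame. Taking the square root of 4Dt at 75 ms, we get roughly 0.12 μm for the receptor and 0.30 μm for the lipid. Both exceed a likely localisation error of roughly 0.02–0.04 μm. The lipid will blur somewhat, but sparse spots remain linkable, and blur and localisation error shift the mean-square-displacement intercept, so we preserve the slope by leaving the intercept free.

Could we be mixing the colours? Both dots absorb the blue light, but their peaks are 50 nm apart, with widths of roughly 30 nm. Through 15 nm filters we expect leakage of a few percent at most, too dim to supply enough false tracks to shift either median much.

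Could the dots set the speed? A dot 20–30 nm across diffuses in water at roughly 15–20 μm²/s, at least fifty times faster than our lipid. Membrane drag therefore dominates, and the size difference between the dots cannot produce a sixfold gap.

We should report 0.05/0.3, or about 0.17: the labelled receptor's median short-time diffusion coefficient is about one-sixth of the labelled lipid's. We can use the within-neuron ratios to show the spread.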